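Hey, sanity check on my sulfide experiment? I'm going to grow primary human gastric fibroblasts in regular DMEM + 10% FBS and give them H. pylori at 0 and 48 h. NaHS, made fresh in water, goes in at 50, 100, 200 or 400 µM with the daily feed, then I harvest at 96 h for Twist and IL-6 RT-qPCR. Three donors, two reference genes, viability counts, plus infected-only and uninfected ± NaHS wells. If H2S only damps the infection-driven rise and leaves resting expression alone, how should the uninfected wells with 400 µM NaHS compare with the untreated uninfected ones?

On your hypothesis, sulfide acts on something the bacteria switch on, so in uninfected cells it has nothing to damp. The thing I'd wonder about is whether 400 µM NaHS could shift those wells for an unrelated reason, since it's alkaline and sulfide can inhibit respiration at high concentrations.

The pH effect is negligible. You're adding 0.4 mM to regular DMEM, which has about 44 mM bicarbonate, roughly a hundredfold excess. The water hardly matters either, as a 100 mM stock would make up just 0.4% of the volume. Toxicity would need a strong or sustained exposure, and sulfide escapes and oxidises quickly in an open culture plate, over roughly minutes to a few hours. Your cells will get a short pulse each day with most of the day to recover, which fibroblasts should tolerate. You also have viability counts to show any cell loss, and two reference genes to help you spot a shift in normalisation. I don't see a reason to expect the top dose to distort the comparison.

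Compare each donor's treated wells with that donor's own untreated wells, because resting expression, especially of IL-6, can differ a lot between primary cultures. Some scatter is normal, and a few tenths of a cycle in either direction wouldn't mean much. A consistent shift across all three donors would count against the idea that resting expression is left alone. The effect you're predicting belongs in the infected wells, where NaHS should bring both transcripts down from the infected-only level towards baseline.

So the uninfected wells with 400 µM NaHS should look essentially the same as the untreated uninfected ones, with Twist and IL-6 both at a fold change of about 1 (ΔΔCt near zero) and similar viability.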